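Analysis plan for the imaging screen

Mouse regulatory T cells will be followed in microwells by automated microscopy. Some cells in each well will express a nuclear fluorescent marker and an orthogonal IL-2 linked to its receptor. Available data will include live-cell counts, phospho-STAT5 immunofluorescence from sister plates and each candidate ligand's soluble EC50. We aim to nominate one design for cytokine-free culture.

Rank designs by the marked share of live cells on day five without cytokine, divided by that share on day one. Image both weak and potent ligands on a shared set of linkers. EC50 will not filter candidates, because for one ligand pair in these cells the weaker makes the more supportive fusion. Nor will one bright phospho-STAT5 image decide, since poorly sustained cells can still signal. Score staining in unmarked cells against starved controls, and nominate the highest-ranking design that leaves those cells inactive.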